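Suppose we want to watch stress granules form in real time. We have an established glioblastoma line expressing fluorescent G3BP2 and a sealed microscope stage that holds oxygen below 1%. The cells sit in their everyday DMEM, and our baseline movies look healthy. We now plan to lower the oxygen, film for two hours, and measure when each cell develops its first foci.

Rinse those cells into pyruvate-free, high-glucose DMEM with glutamine an hour before you lower the oxygen, and do likewise for the normoxic dish. Why? Many DMEM bottles contain 1 mM sodium pyruvate, which can prevent the very event you hope to film. Without it, most cells may respond within your two hours. With it, you could record almost nothing, however good your microscope is. Few lines have been examined, so also film a dish with 1 mM added back and see whether yours is sensitive.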